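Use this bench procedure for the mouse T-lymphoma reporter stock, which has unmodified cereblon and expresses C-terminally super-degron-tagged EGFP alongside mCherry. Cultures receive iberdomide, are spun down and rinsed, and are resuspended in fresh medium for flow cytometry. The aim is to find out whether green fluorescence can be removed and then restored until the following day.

Fluorescence after washout reflects new EGFP synthesis minus continuing degradation, and the original dose shapes that balance.

1. Give 10 nM for 6 h. Using 0.1–1 μM barely speeds removal and makes the signal slip back between 3 and 6 h after washout, even if washed again.
2. Read against rinsed vehicle at 0, 3, 6 and 24 h, because one early reading cannot show durability. Expect around 70% from 3 h onward.
3. If the signal slips, use less drug before trying more rinses, since dose matters most.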